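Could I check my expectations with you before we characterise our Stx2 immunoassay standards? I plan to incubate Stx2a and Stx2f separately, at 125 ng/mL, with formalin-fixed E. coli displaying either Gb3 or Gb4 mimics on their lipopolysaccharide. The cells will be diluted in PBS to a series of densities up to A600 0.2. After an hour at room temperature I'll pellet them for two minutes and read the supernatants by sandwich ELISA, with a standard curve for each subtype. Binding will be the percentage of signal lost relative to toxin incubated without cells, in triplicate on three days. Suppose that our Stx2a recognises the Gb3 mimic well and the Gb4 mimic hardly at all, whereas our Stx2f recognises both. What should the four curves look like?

Your ELISA reports whatever stays in solution, so anything that carries toxin into the pellet will count as binding. The obvious candidate is nonspecific sticking to the fixed bacteria. To blur your pattern, it would have to remove a sizeable fraction of the toxin at A600 0.2 or below. That is a sparse suspension, roughly 10^8 cells per mL, and physiological salt weakens casual electrostatic attachment to the hydrophilic LPS surface, so I would expect only a small loss. You also have a useful internal check, because general stickiness would deplete Stx2a on the Gb4 cells too. The same host strain without a mimic would extend that check to Stx2f, but I see no particular reason to expect trouble there.

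The other question is whether so few cells can take up enough toxin to register. At 125 ng/mL you have about 2 nM holotoxin, or roughly 10^12 molecules per mL, so complete removal at the top density requires around 10^4 per cell. Each cell carries on the order of a million LPS molecules, which leaves ample capacity even with partial display and several glycans engaged per toxin. That multivalent attachment should also hold through a short spin, particularly as there are no washes.

I would therefore expect three rising curves and one nearly flat one. Stx2a with Gb3 cells, Stx2f with Gb3 cells and Stx2f with Gb4 cells should each start at zero and climb with cell density, bending towards a plateau as the free toxin is used up, probably with most of the signal gone at the upper densities. Stx2a with Gb4 cells should stay close to zero, perhaps drifting up slightly at the top. The three positive curves need not coincide, since their midpoints depend on avidity and on how much mimic each strain displays. Provided the no-cell samples fall in the linear range of each standard curve, signal loss should fairly reflect the receptor preferences you describe.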